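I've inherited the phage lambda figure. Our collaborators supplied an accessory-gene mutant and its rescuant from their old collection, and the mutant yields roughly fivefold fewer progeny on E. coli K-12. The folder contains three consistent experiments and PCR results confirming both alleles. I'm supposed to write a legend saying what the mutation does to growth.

I can't take their common ancestry on trust. Passage, plaque purification or a freezer mix-up could have left many protein changes that this PCR would never see, and every repeat would carry them along. First I'll get both assayed lysates sequenced end to end, align them to the same reference, and compare variants. If the engineered mutation alone distinguishes them, I'll name it as the cause. Otherwise, I'll remake and resequence the pair from one clone. Until then, my legend reports the yield gap with other mutations explicitly unexcluded.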